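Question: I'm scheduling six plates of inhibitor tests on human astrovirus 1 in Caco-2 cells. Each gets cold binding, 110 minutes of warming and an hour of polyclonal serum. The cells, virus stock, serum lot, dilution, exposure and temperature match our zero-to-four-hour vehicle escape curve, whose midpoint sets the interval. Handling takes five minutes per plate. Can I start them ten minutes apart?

Best answer: A timetable built on one interval depends on where that interval came from, because apparent timing shifts with the stopping method. Borrow this virus's 43-minute genome release half-time, for instance, and you would stop far short of the roughly two hours needed for half-escape from serum, starving your controls of foci.

That mistake requires a number imported from different conditions. Yours comes from the same virus, cells and serum procedure, so any lag is already included.

Go ahead. Warm plates at 0, 10, 20, 30, 40 and 50 minutes, add serum in order from 110 to 160, and remove it from 170 to 220.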